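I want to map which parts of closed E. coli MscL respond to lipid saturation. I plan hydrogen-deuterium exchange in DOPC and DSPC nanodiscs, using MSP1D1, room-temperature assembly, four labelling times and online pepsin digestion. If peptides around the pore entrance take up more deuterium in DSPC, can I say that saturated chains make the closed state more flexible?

Best answer. You are assuming that the protein keeps one conformation in both samples, presumably because a thick membrane ought to hold it shut. But expectations drawn from open sheets of lipid can fail in a small, belted patch, where packing is constrained.

In your discs, DSPC actually favours flattened, expanded MscL, while thinner DOPC leaves it closed. Stretching of too few lipids may be responsible. Expansion raises uptake around the pore entrance, so you would probably be reporting a change of state as closed-state flexibility.

Treat DSPC assembled well below its melting point as a way to trap expansion, and establish the state separately. Spin-label a tolerant position on a moving helix, run DEER in both lipids, and compare each with simulated closed distances. If only DSPC shifts reproducibly, interpret the extra uptake as support for an expanded, possibly subconducting, channel.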